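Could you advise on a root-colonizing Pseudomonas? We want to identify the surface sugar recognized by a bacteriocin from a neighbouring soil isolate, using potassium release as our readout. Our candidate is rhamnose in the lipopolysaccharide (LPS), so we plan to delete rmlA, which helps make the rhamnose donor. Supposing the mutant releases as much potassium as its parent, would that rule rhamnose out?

Potassium release reports membrane damage, several steps removed from donor synthesis, so that result wouldn't exclude rhamnose. With colicin N in E. coli K-12, the supply mutant ΔgalU responds almost normally while the glucose transferase mutant ΔwaaG doesn't respond. Treat this as a risk to check in Pseudomonas.

Delete the transferase that attaches your candidate rhamnose. Test both mutants and the parent together, with and without bacteriocin, at your working dose and duration. If the parent and supply mutant respond but the transferase mutant matches untreated cells, use the latter as your control and run an LPS gel before dismissing rhamnose.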